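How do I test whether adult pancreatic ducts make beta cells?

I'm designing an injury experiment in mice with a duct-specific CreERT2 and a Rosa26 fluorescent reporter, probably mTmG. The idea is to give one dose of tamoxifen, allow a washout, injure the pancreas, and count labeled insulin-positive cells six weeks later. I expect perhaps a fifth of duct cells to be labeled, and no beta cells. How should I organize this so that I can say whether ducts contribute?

Plan to test any negative result with a second reporter. With most duct cells unlabeled, an occasional duct-derived beta cell could easily escape you, and the labeled share can depend on which reporter you pick.

This is known from embryonic mouse lung. There, an E8.5 Wnt2-CreERT2 pulse typically marks over tenfold more cells with R26R-EYFP than with mTmG, and mTmG tracing can overlook a real endothelial fate. Neither the ratio nor the ranking necessarily applies to adult pancreas, so treat it as a risk to measure.

1. Run your trace, and search any apparently empty islets closely before ordering another strain. Try confocal stacks through 150 μm slices stained for insulin. Convincing labeled beta cells, with clean controls and none labeled before injury, would give you a positive answer with one reporter.
2. If the islets remain blank, cross your driver to mice carrying EYFP on one Rosa26 allele and mTmG on the other. Each pup will receive one of them.
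3. Raise two or three litters for identical dosing and injury. Put another through the injury without tamoxifen, to expose leak.
4. Dissociate part of each pancreas and count all labeled cells by flow, with filters that separate GFP from YFP.
5. Count labeled beta cells in the remaining tissue, matching the regions, volumes and imaging between genotypes.

Comparable numbers tell you that choosing between these two makes little difference. Lower numbers across the same cell types tell you that one underlabels. Beta cells marked by only one reporter, with no label in the undosed animals, tell you that the other misses the fate. If both come up empty, you have stronger evidence against a contribution, although no proof.

Budget for the cross now, and word any earlier negative as "a duct contribution to beta cells was not detected."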